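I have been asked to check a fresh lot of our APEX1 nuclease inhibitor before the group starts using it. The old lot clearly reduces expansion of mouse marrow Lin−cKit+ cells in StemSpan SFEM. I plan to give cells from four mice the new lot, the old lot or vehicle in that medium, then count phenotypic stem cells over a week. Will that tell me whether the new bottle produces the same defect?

I should think about the medium for a moment, because SFEM does hide the effect of APEX1 redox inhibitors. E3330 and APX2009 cut mouse stem cell yield by about half in polyvinyl alcohol (PVA) medium and do nothing detectable in SFEM. With one of those, I would use PVA.

My compound targets the nuclease activity, though, and nuclease inhibition impairs expansion in both media. The defect I want to reproduce is already clear in SFEM, so a second medium would add work without improving the lot check.

I will split each mouse's cells three ways, use both lots at our established dose, match the solvent, and maintain treatment at each feed. On days 3 and 7, I will count absolute Lin−Sca-1+cKit+CD150+CD48− cells, since frequencies can hide a loss. For each mouse and lot, I will divide the treated count by the vehicle count.

The test stays in SFEM. If both lots lower yield similarly, I will release the new one, and if only the old lot works, I will reject the new bottle.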